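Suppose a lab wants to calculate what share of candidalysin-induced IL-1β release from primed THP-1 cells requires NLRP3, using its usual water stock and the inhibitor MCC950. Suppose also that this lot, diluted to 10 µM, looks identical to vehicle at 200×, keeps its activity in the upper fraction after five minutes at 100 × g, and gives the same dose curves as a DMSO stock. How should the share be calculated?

Start from what reaches the cells. A nominal dose consists of dissolved peptide plus any insoluble material, and the ELISA reports their combined effect. An inhibitor therefore tells us about dissolved peptide only when the insoluble contribution is negligible.

That condition can fail with water, which can leave microparticles carrying most of the activity. THP-1 cells then release IL-1β through NLRP3 at 10 µM, whereas 1 µM from DMSO acts without it. The remedy in that case is a neat DMSO stock.

Labs get different results, however, so each lot needs checking, and this one passes. It has no visible particles, its activity doesn't sediment, and its potency matches the DMSO stock's. The ordinary calculation applies.

Let A be the IL-1β released by peptide, minus vehicle background. Let B be the same quantity after an hour's pretreatment with 2 µM MCC950, minus its own background. Inhibition removes A − B, so the NLRP3-dependent share is (A − B)/A, provided that MCC950 blocks a nigericin control.

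Keep the water stock and report that share.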